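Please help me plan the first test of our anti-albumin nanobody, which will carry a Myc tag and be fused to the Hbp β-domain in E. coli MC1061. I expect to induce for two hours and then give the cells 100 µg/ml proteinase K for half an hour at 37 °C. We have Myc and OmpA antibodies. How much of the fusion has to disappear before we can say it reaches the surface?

The threshold has to come from your own cells, so get an antibody to the periplasmic chaperone SurA. With this strain, type of fusion and digest, expect close to half of SurA to disappear even though OmpA looks nearly untouched. A halved fusion band would therefore be unconvincing.

1. Take a mock portion and a digestion portion from the same induced culture, and end both incubations with PMSF.
2. Quantify Myc, SurA and OmpA from equal cell loads.
3. Calculate (mock − digested) ÷ mock for each, and set the fusion's value against SurA's.
4. Examine unpermeabilized cells by anti-Myc immunofluorescence.

If SurA loss is substantial, include uninduced cells in a repeat before attributing it to your construct. Such loss does not itself signal failure, because a nanobody-Hbp fusion can be almost wholly digested and stain well against that background.

If the fusion only matches SurA, record display as unproven. If it goes clearly further and the cells fluoresce, say that it reaches the surface.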